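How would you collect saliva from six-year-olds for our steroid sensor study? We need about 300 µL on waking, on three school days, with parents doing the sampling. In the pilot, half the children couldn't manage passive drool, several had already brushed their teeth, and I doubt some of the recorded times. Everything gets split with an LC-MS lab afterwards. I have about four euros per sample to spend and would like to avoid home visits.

I'd use a long synthetic children's swab, such as the SalivaBio Children's Swab, with a parent holding one end. Swab and tube should roughly fit your budget, but get a bulk quote. Avoid cotton and flavoured stimulants, which can distort steroid results.

1. Check recovery first by running pooled saliva with and without the swab on both the sensor and LC-MS. Cortisol usually recovers well, but sex steroids may not.

2. Send three labelled kits, a practice kit and a short video home through school. Have families rehearse at the weekend.

3. Keep the kit by the bed and a reminder on the toothbrush. Parents should wake the child and sample immediately, before food, drink or brushing.

4. Hold the swab in the mouth for 60 to 90 seconds, repeating if it isn't soaked. Aim for 500 µL to allow for losses.

5. Ask parents to message a photo of the tube straight away, with the waking time. Flag delays over five minutes, and offer a no-blame replacement day after brushing or late sampling.

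6. Freeze at home and return everything to school in a cool bag. Thaw once, spin at about 1,500 g for 15 minutes, mix and split, then store at −80 °C.

If swab recovery is poor, have parents draw pooled saliva from inside the cheek with a soft plastic transfer pipette.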